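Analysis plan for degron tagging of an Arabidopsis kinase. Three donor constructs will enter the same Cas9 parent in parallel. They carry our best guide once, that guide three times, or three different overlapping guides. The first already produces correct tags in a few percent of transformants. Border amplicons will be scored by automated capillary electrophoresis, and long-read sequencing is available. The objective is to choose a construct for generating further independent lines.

The primary endpoint will be precise events per transformant screened. An event qualifies only if primers outside both homology arms yield the full-length tagged allele, confirmed by long reads.

Border peaks will be tabulated separately and will not determine the choice. At an efficiently targeted site, additional identical or mixed guides can depress precise yield severalfold while border positives remain common, making an inferior construct look equivalent.

We will compare each three-cassette construct with the single cassette using a two-sided Fisher's exact test on precise counts. Indels will be measured in about twenty transformants per construct to establish whether the additions increase cutting at all.

Each group will contain at least 3/p plants, where p is its anticipated precise rate. Allowing for a fall to 1% requires 300. This gives about a 95% chance of at least one event, but does not ensure a reliable ranking.

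The single cassette will be adopted unless an alternative clearly improves the primary endpoint. We will revisit multiple cassettes if baseline targeting proves poor. Support for this default is narrow and inconsistent across laboratories, so the concurrent comparison serves as our own check.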